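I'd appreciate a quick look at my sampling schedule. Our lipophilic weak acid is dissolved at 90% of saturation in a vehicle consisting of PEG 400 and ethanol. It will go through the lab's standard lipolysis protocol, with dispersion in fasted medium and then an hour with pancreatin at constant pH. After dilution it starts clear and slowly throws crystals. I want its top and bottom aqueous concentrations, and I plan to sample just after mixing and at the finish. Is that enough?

Yes, those two times suit this vehicle. The case that needs a sample about 5 minutes after enzyme addition is a nearly saturated medium-chain self-emulsifying formulation. As its lipid starts to digest, drug can drop into a temporary dense oil and precipitate, then partly recover before the finish. PEG 400 and ethanol give the lipase nothing to digest, so your vehicle has no such phase to pass through.

What you describe is ordinary crystallisation after a cosolvent is diluted. The concentration should be greatest straight after mixing and decline towards the drug's solubility in the medium, making the last sample a reasonable minimum.

Take both samples as planned and centrifuge them promptly under the same conditions, since crystals will keep growing while tubes wait. Dilute each supernatant into your assay solvent right away. Measure a well-mixed, unspun portion at each time as well, and work out percent aqueous as 100 × aqueous / total. Account for the volume of pancreatin and any titrant when you compare the two concentrations.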